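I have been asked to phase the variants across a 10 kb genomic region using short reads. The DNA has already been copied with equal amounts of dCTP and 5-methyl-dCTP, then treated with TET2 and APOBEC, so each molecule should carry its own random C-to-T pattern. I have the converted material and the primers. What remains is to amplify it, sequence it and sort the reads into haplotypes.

These templates are both long and enzymatically deaminated, so PCR with ordinary dNTPs may give little or no full-length product. I should put 5-methyl-dCTP into this reaction too, since it can rescue amplification and still pairs with G, preserving the patterns. I will start with 100 µM each of dCTP and 5-methyl-dCTP, 200 µM of each other dNTP, and a long-range polymerase that accepts uracil and the methylated nucleotide. The evidence is only qualitative and the best ratio is unknown, so I will run a standard-dNTP tube alongside and compare them on a gel.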